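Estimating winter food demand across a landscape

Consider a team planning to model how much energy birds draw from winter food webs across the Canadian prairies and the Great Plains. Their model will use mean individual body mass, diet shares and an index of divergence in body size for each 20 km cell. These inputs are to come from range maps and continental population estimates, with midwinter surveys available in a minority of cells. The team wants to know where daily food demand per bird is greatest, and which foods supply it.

The demand estimates will inherit the errors of the trait layers, so the first decision is how species are weighted. Dividing population by range area seems natural, yet it typically explains less than a tenth of the variation in count-based trait values. Weighting all species equally usually does better, at about a third. Prepare the inputs as follows.

1. Restrict each winter range to the species' elevational band. This is a usable starting point, although it may or may not beat leaving ranges whole. Compare richness and species identities with surveys, because similar richness can accompany lists that only half overlap.
2. Overlay the ranges. Take mean mass as the sum of species' masses divided by species number, and each diet share as the fraction of species with that diet.
3. Make rival layers as Σ(abundance × trait) / Σ(abundance), scoring diets as 1 or 0. Include weights from mean survey counts, which do much better for the share of vertebrate eaters.
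4. At sites excluded from building the weights, calculate the same quantities from local counts. Correct for effort and, where possible, detection. Do not round, and hold the species set constant.
5. Regress mapped on observed values for every input, noting R² and slope. Slopes ought to be one but average less than half that, which would mute the modeled differences in demand.
6. Inspect abundance against mass and diet, without letting an empty result overrule step 5. Such screening sometimes misses worthwhile weights.

The divergence index needs field data, because range-based maps miss functional divergence in mass almost entirely under any of these weightings.

For the other inputs, weighting only where held-out fit improves is a reasonable first attempt, though its value awaits confirmation. Run the model with equal-weight layers where they do as well or better, try weighted layers where they clearly win, and obtain local counts for divergence and any other input that neither approach captures.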